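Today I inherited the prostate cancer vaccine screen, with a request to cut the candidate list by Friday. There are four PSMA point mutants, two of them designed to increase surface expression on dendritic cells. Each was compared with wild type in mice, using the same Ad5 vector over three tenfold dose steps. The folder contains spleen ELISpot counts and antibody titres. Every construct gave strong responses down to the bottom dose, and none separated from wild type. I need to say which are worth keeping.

Even the bottom Ad5 dose gave strong responses, so I cannot trust these ties. Perhaps dilution just left fewer cells, each making ample antigen. That is only a hypothesis, but I will cut nothing yet. I will pilot an mRNA prime and boost at 1.5 µg, seeking measurable responses clearly below Ad5, then compare all four with wild type. The two dendritic cell designs also need human dendritic cells, paired within about six donors. Reproducible winners stay if they are no worse in Ad5. Others go once these comparisons exclude a worthwhile gain.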